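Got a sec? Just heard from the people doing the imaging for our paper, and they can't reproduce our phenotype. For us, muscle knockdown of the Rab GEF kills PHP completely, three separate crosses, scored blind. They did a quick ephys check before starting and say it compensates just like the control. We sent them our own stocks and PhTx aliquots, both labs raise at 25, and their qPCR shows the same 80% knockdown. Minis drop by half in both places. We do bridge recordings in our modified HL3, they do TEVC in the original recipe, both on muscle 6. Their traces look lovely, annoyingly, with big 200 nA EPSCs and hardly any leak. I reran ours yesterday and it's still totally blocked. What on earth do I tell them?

Tell them you may both be right, and that you suspect the calcium. Original HL3 has 1.5 mM calcium and 20 mM magnesium, while modified versions usually have around 0.3 to 0.5 mM calcium and less magnesium. Their 200 nA EPSCs fit with much higher release, and some PHP defects appear only at low calcium, even with a muscle-only knockdown.

I'd write, "We think the phenotype may depend on calcium. Could we swap exact recipes, and could you repeat your TEVC in our saline while we try yours?" Run knockdown and control, with and without PhTx, at about eight muscles per group. Their experiment is the decisive one because it changes only the saline. Use clamp for yours if possible, since large EPSPs sum nonlinearly and can hide a deficit.

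If the block follows the saline, vary calcium alone, say 0.4, 0.8 and 1.5 mM, to separate it from magnesium. Then incubate with PhTx in low calcium, switch to 1.5 mM and record immediately. Full compensation argues that induction is intact and only expression is calcium sensitive. If they still see compensation in your saline, compare incubations and have one person dissect for both methods, since stretch can disrupt PHP and the knockdown could be more sensitive.

Ask them to hold the imaging until then, and to use a saline in which they've seen the block. If calcium explains it, your paper's claim becomes that the GEF is required for PHP at low calcium, and the comparison earns a figure panel.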